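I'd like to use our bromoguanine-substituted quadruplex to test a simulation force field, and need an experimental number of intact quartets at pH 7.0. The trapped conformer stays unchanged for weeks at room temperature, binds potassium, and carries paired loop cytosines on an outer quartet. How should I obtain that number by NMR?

You needn't fear the trapped state relaxing during acquisition, given that it lasts for weeks. Consider instead that you will be judging hydrogen bonds by signals arising beside an acid–base equilibrium. Repeated proton uptake and release can widen neighbouring resonances until they vanish, with no bond in the core having broken.

That is probably what the cytosine pairs do here. At pH 7.0 the quartet under them contributes no iminos, leaving apparent evidence for three out of four. You could end up favouring a force field that wrongly melts it.

Get your benchmark by titrating the folded material from pH 4.5 to 9.4 at 25 °C, including 5.0, 5.8 and 7.0. Skip reannealing, which changes the populations, and don't depend on cold to immobilise the loops. Integrate the conformer's Hoogsteen iminos where they are strongest, probably below pH 6, allowing four one-proton areas per quartet. Carry that count over to pH 7.0 only if the aromatic fingerprint and conformer ratios persist between the two.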